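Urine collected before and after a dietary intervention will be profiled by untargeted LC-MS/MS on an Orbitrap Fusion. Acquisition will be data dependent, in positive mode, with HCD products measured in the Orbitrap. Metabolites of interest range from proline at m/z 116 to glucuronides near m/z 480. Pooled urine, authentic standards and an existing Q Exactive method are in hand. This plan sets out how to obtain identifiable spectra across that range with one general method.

The main decision is where the MS2 scan begins. The working value will be m/z 85, replacing the 50 commonly used on a Q Exactive. Fusion HCD scans can lose sensitivity above approximately five times their first mass, despite the usual fifteenfold rule. Beginning at 50 would thus weaken ions past 250, including many aglycones that identify glucuronides. Reports from other groups are inconsistent and the ratio is only loosely established, so the analyst must confirm it locally.

1. Write down the lightest and heaviest ions needed for each compound class. Expect a start of 85 to reach about 425 and a start of 100 to reach about 500, without a sharp cutoff.

2. Inject proline, tryptophan, riboflavin and a heavy glucuronide at first masses of 50, 70, 85 and 100. Keep collision energy, AGC target and maximum injection time the same throughout.

3. Plot the absolute intensity of each large fragment and residual precursor against first mass. Attribute signals that return at higher starts to the scan range, even if their absence looked like overfragmentation.

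4. Lock in the lowest start that keeps the required ions. Should the largest conjugates remain weak, test a dedicated scan beginning at one fifth of their heaviest needed fragment's m/z.

5. Cover the sacrificed low end, including proline's fragment at 70, with an additional injection of pooled urine. Scan from 50, select only precursors below about 250, and verify this split with the standards.

6. With the range fixed, apply stepped normalized collision energies of 10, 30 and 50%. Adjust them until the precursor generally stands at 15–45% of the base peak.

7. Make mirror plots against reference spectra, restricted to the masses both cover. Approve compounds above 250 separately before releasing the method, because good scores for small metabolites can conceal poor spectra for large ones.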